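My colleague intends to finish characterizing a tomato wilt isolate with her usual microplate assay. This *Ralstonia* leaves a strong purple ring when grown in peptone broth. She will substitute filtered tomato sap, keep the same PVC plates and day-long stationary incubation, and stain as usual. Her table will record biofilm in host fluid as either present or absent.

I would accept "present" from this plan, but "absent" could be a false negative. A strain that rings the well in broth can form poor biofilm in sap on PVC, and moving to bare glass can yield just microcolonies. Nutrition is not the whole explanation, because coating glass with carboxymethyl cellulose–dopamine gives about six times the coverage without changing the sap. That is known for one strain, and is not established for coated PVC.

She should first run sap and broth together and measure growth. If sap gives plenty of biofilm, she is finished. Otherwise, she should budget a week for preparation and compare coated with bare glass.

To coat, she should dissolve the conjugate in water at 20 mg/mL, add 20 µL of 1 M NaOH per mL, leave it on glass overnight at 37°C, and rinse three times with water. Each surface needs at least ten imaged fields and a cell-free blank, so retained dye cannot pass for biofilm.

I recommend switching if blank-subtracted coverage rises, and investigating nutrients, time and flow if it doesn't.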